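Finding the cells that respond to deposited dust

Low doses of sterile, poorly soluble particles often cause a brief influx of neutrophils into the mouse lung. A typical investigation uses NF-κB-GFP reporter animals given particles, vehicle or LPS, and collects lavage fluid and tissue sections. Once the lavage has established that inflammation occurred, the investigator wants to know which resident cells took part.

Answer this by measuring transcripts in purified populations. Anti-GFP staining can be negative throughout a mildly inflamed lung, and intense LPS staining does not establish that weaker responses are detectable. Isolate alveolar epithelium and macrophages, remove contaminating neutrophils, and assay genes such as Cxcl1, Cxcl5, Tnf and Nfkbiz by qPCR near the transcriptional peak. Express induction as 2^(−ΔΔCt), using the same population from vehicle animals as the baseline. Cells are responsive when several targets increase across independent preparations. Reporter signal is not required, and its absence never rules a population out.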